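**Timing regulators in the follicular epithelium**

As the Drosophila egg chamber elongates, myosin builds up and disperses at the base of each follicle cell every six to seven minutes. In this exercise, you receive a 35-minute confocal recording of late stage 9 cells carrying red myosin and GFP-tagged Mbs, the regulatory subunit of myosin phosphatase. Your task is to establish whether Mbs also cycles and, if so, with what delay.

Sample at two spatial scales. Align each cell on its centroid, average myosin over time, and anchor a small box within the brightest medial patch. Read both channels from this box and from the complete basal outline, then correct bleaching and normalize each trace to its mean.

The box is essential because Mbs redistributes within the basal plane. Any mask spanning most of the cell combines enriched and depleted areas, hiding the cycle. Expect a nearly level total but a local oscillation, which cross-correlation should place roughly a minute behind myosin.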